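A rescue transgene is meant to restore a mutant animal to normal. In mice mutant for the stress-signalling protein eIF2α, it seems to succeed until a usually survivable protein-folding stress proves fatal, probably because too little normal protein is made.

Muscle staining can be equally flattering. Zebrafish larvae given a wasting steroid look undamaged at rest, but their fibres detach after warming, probably from the strain of swimming. Neither weakness shows until the right demand arrives.

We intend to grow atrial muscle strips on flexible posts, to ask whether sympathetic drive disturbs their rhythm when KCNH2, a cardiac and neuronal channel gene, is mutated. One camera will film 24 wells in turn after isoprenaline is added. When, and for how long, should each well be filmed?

Timing depends on the stimulus, and this one skips a potentially faulty link, whose contribution would then be missed. As the larvae need warming, these strips may need nerve activity, or every filming window could suggest a stable rhythm.

KCNH2 variants can leave sympathetic neurons overactive. In heart rings, stimulating them causes irregularity that survives propranolol, while isoprenaline reduces variability. Atrial strips may differ, so pilot both challenges.

1. Fuse genotype-matched sympathetic organoids to mutant and control strips, allowing about six weeks.
2. Film a baseline and add 100 nM atropine.
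3. Add 30 µM nicotine one well at a time, with the camera running. Give separate wells 1 µM isoprenaline.
4. Analyse each well's first 30 seconds, since the neuronal response can be brief.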